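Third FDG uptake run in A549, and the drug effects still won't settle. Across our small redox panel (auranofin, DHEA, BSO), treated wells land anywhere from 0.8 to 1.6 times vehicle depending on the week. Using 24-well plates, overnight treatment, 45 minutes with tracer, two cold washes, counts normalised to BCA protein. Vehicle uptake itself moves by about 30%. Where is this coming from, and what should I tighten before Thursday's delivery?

My best bet is the state of the cultures, since vehicle alone moves by 30%. Confluence, time since feeding and glucose depletion all affect uptake, and overnight redox treatment adds changes in growth and stress that BCA only partly corrects. Seed by count from a narrow passage range, use one serum lot, fix the seeding and feeding times, and assay at about 70 to 80% confluence.

Next is glucose competition during labelling. If you add FDG to spent medium, each treatment has its own glucose concentration. Rinse with warm buffer and add one warm tracer master mix in fresh, serum-free medium with defined glucose, say 5 mM, keeping the drugs present.

Then comes handling. Stagger additions and stops so every well gets 45 minutes, use three quick ice-cold washes, and decay-correct to one time. Check the raw protein values too, because auranofin can loosen cells and a small denominator makes ratios erratic. Use single-use drug aliquots and matched solvent, and look for DHEA precipitate.

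Before Thursday, plot counts as a percentage of added activity and protein separately for all three runs. If vehicle uptake per microgram tracks protein, suspect density. If the odd ratios coincide with low protein, suspect toxicity or cell loss. Replicates scattering by more than 10 to 15% point to handling.

On Thursday, run four wells per condition in mixed positions, with vehicle on every plate. Include cell-free blanks, counted aliquots of the master mix, and 10 to 20 µM cytochalasin B to define background. If you can, add a plate at half the seeding density to test that explanation directly.

If vehicle tightens but the drugs still wander, try two to four hours of auranofin or DHEA, leaving BSO overnight and confirming glutathione depletion. A549 cells have strong NRF2-driven antioxidant defences, so the true effects may simply be small.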